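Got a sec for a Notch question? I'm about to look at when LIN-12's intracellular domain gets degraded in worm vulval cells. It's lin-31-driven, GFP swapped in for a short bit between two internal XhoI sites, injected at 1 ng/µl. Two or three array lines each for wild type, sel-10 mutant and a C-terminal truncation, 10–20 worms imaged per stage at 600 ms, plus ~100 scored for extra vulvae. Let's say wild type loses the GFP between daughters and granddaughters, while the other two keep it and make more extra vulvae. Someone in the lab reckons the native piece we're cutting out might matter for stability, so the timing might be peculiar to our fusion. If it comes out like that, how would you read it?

I start by asking whether the missing piece differs between the things being compared. It doesn't, since all three carry the same GFP swap. It could shift the absolute half-life, but to explain your result it would have to create a new, stage-specific instability that happens to need both SEL-10 and the C terminus. That seems far less likely than the fusion retaining normal recognition of its C-terminal degron by SEL-10. The extra vulvae also show that the stabilised fusion can still signal.

What does differ is the arrays, so I wonder whether higher expression could keep GFP above the detection limit for longer. Dilution at division and declining lin-31 activity could then mimic degradation in wild type. But the two or three independent lines would have to sort by genotype in both comparisons, which is unlikely. Similar brightness at the earlier stages, at your fixed exposure, would largely dispose of that, and crossing one array into sel-10 would make the comparison tighter still.

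I'd read the result as SEL-10-dependent, C-terminus-dependent turnover of the LIN-12 intracellular domain, becoming evident between the daughter and granddaughter stages, with failure of that turnover increasing Notch activity. The missing segment doesn't undermine that. I'd describe the timing as measured with this fusion, since disappearance marks when GFP falls below detection and degradation may begin earlier. You would only need an endogenous tag to claim the exact timing for native LIN-12, so I'd go ahead.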